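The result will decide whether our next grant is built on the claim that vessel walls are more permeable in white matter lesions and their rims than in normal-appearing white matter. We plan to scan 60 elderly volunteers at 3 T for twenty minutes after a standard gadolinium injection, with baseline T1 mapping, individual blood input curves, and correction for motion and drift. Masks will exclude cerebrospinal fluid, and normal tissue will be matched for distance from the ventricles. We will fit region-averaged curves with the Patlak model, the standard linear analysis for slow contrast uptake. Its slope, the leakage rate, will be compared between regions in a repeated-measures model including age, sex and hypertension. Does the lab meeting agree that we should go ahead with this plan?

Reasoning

The grant claim concerns vessel walls, so I need to know what could move the Patlak slope besides the walls themselves. Could low blood flow in lesions limit uptake? White matter receives roughly 0.1 millilitres of plasma per millilitre of tissue each minute, while leakage is around a thousandth per minute or less. Even with flow halved, delivery exceeds leakage fiftyfold, so that hardly matters.

What about gadolinium returning to the blood, which Patlak ignores? With an extracellular fraction near 0.2, equilibration takes about 200 minutes or longer. Twenty minutes is comfortably short. Drift, motion and cerebrospinal fluid contamination could swamp such small signals, but the plan already handles them.

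So the slope should measure leakage reasonably well, but leakage per what? It is per volume of tissue, and equals wall permeability multiplied by the vessel surface area in that volume. Reading it as permeability requires similar surface area across regions. Is that credible here? Lesions tend to lose capillaries, surviving vessels can widen, and rims may differ again, although results vary between labs on whether plasma volume rises or falls there. If a lesion has 30% less surface and walls 40% more permeable, its slope is 0.7 times 1.4, or 0.98 of normal, and a real effect vanishes. Conversely, a rim with extra surface could look leakier with normal walls. Adjusting for age, sex and hypertension cannot remove a difference within each brain.

Could I divide by the intercept, which estimates plasma volume? That helps, but a cylinder's surface per volume is two divided by its radius, so the ratio still depends on vessel calibre.

I would not go ahead unchanged. I am confident that the slope alone cannot isolate wall permeability, though unsure how large the distortion would be. I would add vessel size imaging and combine it with plasma volume to estimate regional surface area, building the grant on permeability only if the difference survives that adjustment. Until then, the defensible claim is about leakage per volume of tissue.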